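In a ball of lab-grown retina, a morpholino, a molecule that makes cells skip a piece of RNA, can keep gaining effect for weeks, possibly because it enters slowly and lingers. Checked after a few days, as flat cultures are, it looks feeble.

Cultured cerebellar neurons can disappoint similarly. Silencing their DPP6 protein changes their electrical behaviour much more at two weeks than earlier, probably because they have matured. Both experiments can mistake lateness for failure.

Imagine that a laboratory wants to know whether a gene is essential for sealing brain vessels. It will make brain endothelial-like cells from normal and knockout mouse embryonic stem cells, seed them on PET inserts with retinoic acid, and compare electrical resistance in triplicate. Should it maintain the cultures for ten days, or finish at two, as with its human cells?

The shorter option assumes that one kind of cell keeps another's pace. Human cells supply the deadline, as flat cultures did for the retina, and the mouse cells miss it. With even normal layers still leaky, an essential gene could seem dispensable.

Ten days is the better choice. Nobody knows why, but these mouse cells climb from roughly 140 Ω·cm² on day 3 to 350–400 by day 7. Coat the inserts with collagen IV and fibronectin, which gives over double the resistance of laminin-511. Feed daily with retinoic acid, follow both genotypes, and compare them once their readings flatten, normally within days 5–10.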